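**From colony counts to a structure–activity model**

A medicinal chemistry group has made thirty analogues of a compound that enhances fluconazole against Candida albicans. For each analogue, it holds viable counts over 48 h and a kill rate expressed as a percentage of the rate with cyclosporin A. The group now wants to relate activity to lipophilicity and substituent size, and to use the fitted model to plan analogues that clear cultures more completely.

A model favours whatever its response variable rewards, so settle that variable before fitting anything. Relative kill rate will steer synthesis towards compounds that act quickly, including those whose survivors recover. Two analogues can match at 24 h and lie orders of magnitude apart at 72 h. Dividing by the cyclosporin rate does not help, since that combination can itself regrow.

Repeat the assay through 72 h at a common partner concentration, retaining the slower analogues. Count washed cells on drug-free agar and use y = log₁₀(N₀/N₇₂) as the response, where N is CFU/ml at the stated hour. Do not extrapolate N₇₂ from the existing slopes, because a fitted decline cannot anticipate a reversal.

With an inoculum of 10⁵ CFU/ml and a detection limit of 10 CFU/ml, empty plates establish only about four logs or more. Enter these as tied lower bounds, and retest at lower doses to distinguish them. How widely regrowth occurs across chemical series is unknown, so plot y against the old score to see which analogues change places. The resulting model describes killing in culture and does not establish efficacy in animals.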